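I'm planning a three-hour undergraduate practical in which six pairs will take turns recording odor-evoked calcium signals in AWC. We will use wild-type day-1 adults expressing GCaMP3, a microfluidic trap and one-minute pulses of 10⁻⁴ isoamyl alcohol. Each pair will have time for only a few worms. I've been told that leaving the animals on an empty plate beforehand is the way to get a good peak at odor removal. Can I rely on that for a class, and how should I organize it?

Yes, plan around it. Adults lifted straight off their food show no evident rise at the end of this pulse, so your students could spend the afternoon looking at flat lines. Adults held without food do respond. I can't promise you a particular waiting time, though, and the contrast has not been the same in every lab, so rehearse on the teaching microscope.

1. A week ahead, grow well-fed adults of the age you will use in class. Prepare unseeded plates, and confirm with dye that the odor stream switches properly.

2. Transfer worms with as little bacteria as possible. Let them crawl clear of any residue, then move them to a clean unseeded plate and write the time on it.

3. Try a spread of waits. Thirty, sixty and 120 minutes would be my opening guesses. Record a baseline, the one-minute pulse and about a minute afterward at the cell body.

4. Pick the wait that gives the most consistent peaks. In one session, compare about ten worms treated that way with about ten straight from food, using the class odor and strain. If the held worms do better, put that wait in the handout. If both groups respond equally well, use whichever handling is easier to keep uniform.

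5. Work backward from each pair's microscope slot to schedule a separate plate for them, with spare worms. Count loading and time in the trap as part of the wait. A single batch prepared at the start would leave the last pair with animals deprived for hours longer than the first pair's.

6. Have students write the time off food beside every trace, and consult it before adjusting the equipment if a peak fails to appear.

Book the rehearsal now, and use its outcome to give your technician six staggered transfer times.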